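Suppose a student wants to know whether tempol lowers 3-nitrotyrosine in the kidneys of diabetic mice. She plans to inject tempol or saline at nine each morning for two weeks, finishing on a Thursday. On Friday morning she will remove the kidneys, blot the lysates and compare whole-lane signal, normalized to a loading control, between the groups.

**1. Would equal signals on Friday rule out an effect?**

No. A response can come and go between doses. In imiquimod-inflamed mouse skin, tempol's reduction appears within 30 minutes and is gone by 24 hours, despite less macrophage influx and discomfort with daily dosing.

**2. What does that imply for kidney?**

The timing there is not established, which is a reason to look early too.

**3. How should she change her plan?**

She should add mice collected about 30 minutes after Thursday's injection, snap-freeze their kidneys, and compare tempol with saline at that same interval.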